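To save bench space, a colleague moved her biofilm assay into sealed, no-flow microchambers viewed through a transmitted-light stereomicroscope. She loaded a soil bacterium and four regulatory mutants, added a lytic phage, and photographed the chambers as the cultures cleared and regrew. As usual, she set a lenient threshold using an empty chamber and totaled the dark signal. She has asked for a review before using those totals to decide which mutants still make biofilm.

Recalibrate on chambers containing phage and a strain deleted for matrix synthesis. Lysis can leave matrix-deficient cells in large aggregates that wild type lacks, so a lenient threshold may make defective mutants look competent. An empty chamber cannot reveal this. The effect is not established across species, and this control will show whether it occurs here.

If aggregates appear, impose one maximum object area on all chambers, bringing the control near zero while preserving mature wild-type colonies. Confirm the ranking by matrix staining, and rely on staining if size cannot separate them.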